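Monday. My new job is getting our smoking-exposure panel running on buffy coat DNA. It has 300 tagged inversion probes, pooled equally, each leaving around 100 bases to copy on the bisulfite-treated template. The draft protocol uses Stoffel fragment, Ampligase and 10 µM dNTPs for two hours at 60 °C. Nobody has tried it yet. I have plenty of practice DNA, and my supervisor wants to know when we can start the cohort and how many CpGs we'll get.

That draft makes sense for a polymerase working alone. What I need, though, is correct circles, and those compete with empty and chimeric products. Generous dNTPs can leave hardly any inserts. Perhaps the ligation arm gets displaced, but that's only a guess.

I'll rewrite the fill as 50 nM dNTPs for 16 hours at 50 °C, with 100 ng of DNA and each probe at 25 pM. Could I go down to 5 nM without running dry? About 30,000 genomes times 300 targets times 100 bases comes to 1.5 fmol, and 25 µL would hold 125 fmol. That's ample.

This advice rests on little data, and some groups do well with more nucleotide, so the cohort waits for six pilot tubes: 5, 50 and 500 nM at both 50 and 53 °C. I'll sequence them all, as a concentrated library could be mostly empties. I'll shortlist by insert fraction, then pick the tube with the most targets at 20 reads. For now, I'll tell my supervisor to expect around 150 CpGs.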